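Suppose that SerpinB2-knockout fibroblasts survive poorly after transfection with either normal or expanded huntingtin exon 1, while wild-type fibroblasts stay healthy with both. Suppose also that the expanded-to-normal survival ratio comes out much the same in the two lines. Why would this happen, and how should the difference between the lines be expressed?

Write viability as B with reagent alone, B × S with normal huntingtin, and B × S × E with expanded huntingtin. S is the fraction surviving what both constructs impose, and E is the fraction surviving the expansion's additional effect.

Dividing expanded by normal leaves only E. Yet the lines differ in S, because SerpinB2 loss makes both constructs toxic. Weakened protein quality control might explain this, as might sensitivity to transfected DNA.

Dividing by B instead gives S and S × E, preserving the difference whatever its cause. Therefore, normalise every construct, controls included, to its own line's reagent-only wells.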